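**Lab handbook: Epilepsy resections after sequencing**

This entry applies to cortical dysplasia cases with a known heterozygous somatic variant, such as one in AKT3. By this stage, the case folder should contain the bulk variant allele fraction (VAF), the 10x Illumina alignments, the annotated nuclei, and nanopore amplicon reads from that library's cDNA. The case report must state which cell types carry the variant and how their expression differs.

1. **Export the target gene's Illumina barcode and UMI pairs from retained nuclei.** These corroborate individual molecules. Barcode matching plus consensus can badly inflate mutant counts.
2. **Save pair-matched nanopore reads as "strict" and all barcode-matched reads as "permissive".** Keep both, because Illumina misses real molecules.
3. **Genotype each file by UMI, then by nucleus.** Weight by base quality so that poor reads count less.
4. **Compare mutant fractions with 2 × VAF × mean(1 − 0.5^n).** This allows for missing the allele among a nucleus's n molecules. Tighten read and UMI support after a severalfold excess. Check every target, since no universal cutoff is established.
5. **Report carrier types from strict calls only.** False calls can implicate entire lineages. Mark sparse types unresolved, because few calls can mimic absence.
6. **Send cases with strict mutant microglia for DNA genotyping before filtering.** Labs disagree on whether microglia are carriers. Prefer single nuclei, since sorted pools may be impure.
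7. **Use permissive calls only for expression comparisons within carrier types.** They add power but include errors, so verify that strict effects point the same way.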